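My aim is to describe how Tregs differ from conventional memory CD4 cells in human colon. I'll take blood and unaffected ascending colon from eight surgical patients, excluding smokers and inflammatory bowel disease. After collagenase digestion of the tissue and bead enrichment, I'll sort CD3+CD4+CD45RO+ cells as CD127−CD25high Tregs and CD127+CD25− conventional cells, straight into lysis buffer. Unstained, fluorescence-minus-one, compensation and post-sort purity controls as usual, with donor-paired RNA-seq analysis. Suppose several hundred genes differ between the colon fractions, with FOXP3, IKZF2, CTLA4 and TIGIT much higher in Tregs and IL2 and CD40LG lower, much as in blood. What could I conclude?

The natural reading is that colonic Tregs are transcriptionally distinct from conventional memory CD4 cells and retain the core Treg programme seen in blood. Activated conventional cells could confuse this, since they can raise CD25, lose CD127 and enter the Treg gate. If they dominated it, however, I would expect IL2 and CD40LG to be maintained or raised, and would not expect such strong IKZF2 enrichment alongside FOXP3. Modest contamination would mostly shrink the differences, and both fractions went through the same digestion. The reading therefore holds: the sort captured Tregs, and the several hundred genes describe how they differ from conventional memory cells in unaffected ascending colon.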